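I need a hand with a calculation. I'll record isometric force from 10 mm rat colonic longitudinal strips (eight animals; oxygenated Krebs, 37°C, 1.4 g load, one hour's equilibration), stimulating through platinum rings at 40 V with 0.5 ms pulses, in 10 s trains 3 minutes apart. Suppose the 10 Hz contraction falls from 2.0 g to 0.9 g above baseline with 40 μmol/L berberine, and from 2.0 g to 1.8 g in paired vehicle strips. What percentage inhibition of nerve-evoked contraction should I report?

The berberine strips retain 0.9/2.0, or 45%, of their starting response, which is a raw fall of 55%. The vehicle strips retain 1.8/2.0, or 90%, so some of that fall would have happened anyway. The appropriate comparison is the 0.9 g you observed against the 1.8 g expected without the drug.

Calling the response nerve-evoked assumes that the pulses aren't substantially exciting the muscle directly. That depends heavily on pulse width. Enteric axons respond to fractions of a millisecond, whereas smooth muscle membranes charge much more slowly and generally need pulses of several to tens of milliseconds. Your 0.5 ms pulses at 10 Hz are conventional nerve-selective settings, and 40 V is unremarkable for electrodes in a bath, where much of the current passes through the Krebs solution. Tetrodotoxin would be the formal demonstration, but there is little reason to expect a sizeable direct component. Even if a drug-insensitive 0.1 g of each response were direct, the estimate would move by only about three percentage points.

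The calculation is therefore 100 × (1 − 0.45/0.90). Do it for each animal's pair of strips, then give the mean and confidence interval with n = 8. On these figures, report 50% inhibition of the 10 Hz nerve-evoked contraction by 40 μmol/L berberine, corrected for vehicle.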